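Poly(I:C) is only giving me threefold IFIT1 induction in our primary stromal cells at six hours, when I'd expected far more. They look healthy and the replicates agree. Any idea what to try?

If you're adding poly(I:C) straight to the medium, my best bet is delivery. Naked poly(I:C) relies on uptake and endosomal TLR3, which is weak in many stromal cultures, whereas transfection reaches cytosolic MDA5 and RIG-I. I'd consider these causes in order.

1. Too little is getting in. Try 0.1 and 1 µg/mL complexed with a lipid reagent such as Lipofectamine, alongside 10 and 50 µg/mL naked. Include a lipid-only control and watch for toxicity. If you already transfect, titrate the lipid ratio and form the complexes without serum.
2. The baseline is already high. Compare untreated IFIT1 delta Ct with an earlier culture or another donor. If it is raised, test for mycoplasma and try earlier-passage, subconfluent cells in another supplement lot, since infection, senescence and medium can all shift the baseline. Platelet lysate, if you use it, might raise the baseline in all your cultures, as it can itself activate type I interferon signalling. This is uncertain in stromal cells, so check against cells grown for two or three passages in 10% FBS.
3. The medium is interfering. Serum and platelet lysate contain nucleases, and the heparin often added with lysate can disrupt uptake and lipid complexes. Wash the cells and stimulate in low-supplement, heparin-free medium for the first four hours.
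4. The stock is poor. Use a fresh aliquot of high molecular weight material, prepared in saline and annealed as the supplier directs, and check it on a known responsive line if you have one.
5. Six hours is too early. It usually gives clear IFIT1 induction, but slow uptake and interferon feedback can delay the peak, so add a 24-hour point.

The quickest test is one plate with untreated, lipid-only, naked and transfected wells, plus IFN-beta at 100 to 1,000 U/mL, harvested at 6 and 24 hours. Measure IFNB1 too, with DNase treatment because it has no introns. If transfection rescues the response, it was delivery. If only IFN-beta works, suspect the stock or RNA sensing. If even IFN-beta is weak, check the baseline, primer efficiency and reference gene.

Should sensing remain poor, try another donor, or use transfected 5′-triphosphate RNA if you mainly need a dependable positive control.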